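At first glance, a current that reverses at the wrong voltage cannot be a proton current. In small tumour-derived suppressor cells, however, real proton currents are so slight that electrical leak distorts this voltage. A test suited to robust cells would probably reject many, because it demands something this class cannot reliably show.

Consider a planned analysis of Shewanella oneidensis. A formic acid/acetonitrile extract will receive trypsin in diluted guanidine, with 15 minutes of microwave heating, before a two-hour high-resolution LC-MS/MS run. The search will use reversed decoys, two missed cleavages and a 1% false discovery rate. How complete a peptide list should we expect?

The cleavage allowance is this experiment's reversal test, and partly digested peptides are its small cells. However good their spectra, they fail a requirement written for complete digests. The list will probably hold less than half of what is identifiable. Unlike the distorted voltage, though, the measurement is sound, so reanalysis can repair the loss.

Brief, hot digestion of these extracts can leave heavily miscleaved peptides in the majority. Empirically, allowing five missed cleavages gives around 2.4 times the yield. Start there, with a ceiling near 6,000 Da, and choose length and charge ranges from all fragmented precursors, since search results omit the excluded ones. Compare limits of two through five with everything else fixed, extend the series if it is still rising, and retain the smallest value giving nearly the full yield.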